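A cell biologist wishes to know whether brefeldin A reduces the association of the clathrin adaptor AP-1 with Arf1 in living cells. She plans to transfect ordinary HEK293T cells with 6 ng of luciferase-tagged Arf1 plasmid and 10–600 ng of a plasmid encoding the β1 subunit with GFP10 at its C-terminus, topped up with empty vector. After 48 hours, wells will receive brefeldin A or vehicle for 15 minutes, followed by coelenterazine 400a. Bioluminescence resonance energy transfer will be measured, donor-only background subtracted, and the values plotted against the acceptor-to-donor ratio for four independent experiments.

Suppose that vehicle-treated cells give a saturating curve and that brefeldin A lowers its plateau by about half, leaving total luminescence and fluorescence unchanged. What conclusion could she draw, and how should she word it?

Let's start with what the drug does. Brefeldin A blocks the exchange factors that activate Arf1 at the Golgi, so Arf1-GTP declines and AP-1 leaves the membrane within minutes. Fifteen minutes is enough, and unchanged luminescence and fluorescence argue against reporter loss or quenching.

We might worry that GFP10 prevents β1 from joining AP-1. However, β1 assembles through its N-terminal trunk, while the tag sits on the C-terminal ear beyond a long, flexible hinge. Some excess β1 may remain unassembled at high doses, but that would mainly stretch the horizontal axis equally in both arms. For it to mislead us, free β1 would have to supply much of the drug-sensitive signal, which is unlikely because efficient recruitment depends on the assembled complex.

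We should also ask whether the signal means direct contact. Proteins crowded on one membrane can transfer energy as neighbours, and this could be a sizeable share. However, dispersing Arf1 and AP-1 from their shared membrane is itself part of the loss of association she is asking about. It limits the wording without reversing the conclusion. Since the plateau also depends on distance and orientation, we cannot translate half the signal into half as many complexes or a change in affinity.

She can conclude that brefeldin A reduces the association, and write: “Brefeldin A treatment for 15 minutes reduced maximal BRET between Arf1 and the AP-1 β1 subunit by about 50% in living HEK293T cells, indicating reduced association, consistent with inhibition of Arf1-dependent AP-1 recruitment to membranes.”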